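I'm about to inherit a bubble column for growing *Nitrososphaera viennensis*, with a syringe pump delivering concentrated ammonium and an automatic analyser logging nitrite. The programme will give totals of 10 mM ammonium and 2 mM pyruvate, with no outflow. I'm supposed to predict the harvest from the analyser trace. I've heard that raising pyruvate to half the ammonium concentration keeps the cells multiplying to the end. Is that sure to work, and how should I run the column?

No, it isn't sure. The 1:2 ratio is workable in routine batch and continuous culture, but it isn't established that it prevents a stall in fed-batch. Growth does resume when extra pyruvate is combined with slow feeding of fresh medium. Pyruvate might help by scavenging reactive oxygen species, but the medium could instead be supplying metals or diluting an inhibitor.

The column is still a fed-batch culture. On the existing programme I should expect a plateau near 2 × 10⁸ cells/mL from about 6 mM nitrite. The analyser will keep climbing, and a late harvest could hold roughly 40% fewer cells than the trace implies. Measuring cells therefore matters most.

1. I'll take cell samples throughout, and more often from 5 mM nitrite onward. I can count them or use extracted DNA calibrated against 16S qPCR, at about 3.4 fg per cell.
2. As the first thing to try, I'll supply 5 mM pyruvate in total. I'll hold 42°C and pH 7.5 and gas with air containing 0.5% CO₂.
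3. I'll compare cell density with the 3.4 × 10⁷ cells/mL expected per mM nitrite. If they keep pace, I'll carry on to harvest.
4. If cells level off, I'll split some culture into replicate tubes containing ammonium: untreated, pyruvate restored to 1:2, and trace elements plus iron. I'll follow cells and nitrite for several days.
5. I'll scale up whichever addition restores growth. If the untreated tubes grow too, I'll examine conditions in the column. If none grow, I'll try both additions together, then fresh medium.
6. If I can't run the tubes, I'll make sure total added pyruvate is 5 mM, fit an outflow, and feed fresh medium with 10 mM ammonium and 5 mM pyruvate at about 0.005 per hour. That is 5 mL per hour for each litre of culture.

I'll plan the harvest on my last measured density, or on 2 × 10⁸ cells/mL if I have no count.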